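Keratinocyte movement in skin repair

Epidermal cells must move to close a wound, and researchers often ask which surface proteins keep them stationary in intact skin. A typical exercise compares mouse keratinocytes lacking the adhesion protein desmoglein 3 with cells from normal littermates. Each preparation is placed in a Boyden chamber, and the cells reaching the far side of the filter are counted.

The normal cells must be attached to one another when the attractant arrives. A fresh suspension has lost its junctions regardless of genotype, so loading it into a ready-made gradient can make a real restraint invisible. Thin seeding does the same by denying cells their neighbours.

Begin with roughly 120,000 washed cells per square centimetre of filter. Carry out starvation in the chamber itself, for about 12 hours, with serum-free medium on each side. Check the supplements, since keratinocyte media often contain insulin or IGF1, which can suppress junction formation. Cadherins also need more calcium than many of these media supply. Afterwards, carry the insert to a well of attractant without disturbing the layer. Allow 10–24 hours for slow cells, and express mutant counts relative to the same day's controls.

This procedure was developed in melanoma cells, and its usefulness in keratinocytes needs testing. Stain trial filters for desmoglein 3, varying cell number and resting time until healthy controls show it at their contacts. Until then, equal counts say little about the protein's role.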